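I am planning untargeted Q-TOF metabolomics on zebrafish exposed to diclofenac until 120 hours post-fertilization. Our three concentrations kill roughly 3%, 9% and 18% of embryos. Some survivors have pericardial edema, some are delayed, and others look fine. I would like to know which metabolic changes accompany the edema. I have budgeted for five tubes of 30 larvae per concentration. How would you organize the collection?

Score each survivor and freeze it in its own tube, making one larva your replicate. A tube of 30 averages edematous fish with siblings that may resemble controls, erasing the contrast you want. It may buy no coverage either, since a sensitive Q-TOF can yield as many quality-filtered features from one larva as from ten.

That does not hold in every lab, so first try one, two and ten larvae per tube. Pool only if singles clearly lose filtered features or metabolites you need.

Expose about 16 embryos per concentration in separate wells, alongside same-clutch vehicle controls. Analyze 8–12 per condition, covering normal and abnormal animals. Freeze-dry each, bead-mill in 500 µL of 80% isopropanol and centrifuge.

Combine spare controls into a technical reference at one larva equivalent, and filter features using blanks, reference replicates and a dilution series. Divide intensities by the batch's reference median, then by the same-clutch control median. Finally, label a principal component plot by phenotype. Any separation links metabolism to edema without showing which came first.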